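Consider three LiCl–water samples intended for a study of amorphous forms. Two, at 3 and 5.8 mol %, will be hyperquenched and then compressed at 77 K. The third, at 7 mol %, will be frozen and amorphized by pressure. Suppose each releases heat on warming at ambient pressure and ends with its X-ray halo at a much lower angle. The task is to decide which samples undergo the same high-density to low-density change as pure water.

An exotherm and two end states cannot sort these samples. The hyperquenched 5.8 mol % glass produces them while apparently just relaxing, most likely because it gains mobility and gradually expands at almost water's transformation temperature. The useful distinction is whether the dense state has a glass transition of its own. Laboratories do not all obtain the same results, so measure this for each preparation against a water control.

Begin with pressure annealing, which exposes that transition. Its absence from an unannealed sample does not show relaxation. In one suitable procedure, each compressed glass, including pure water, is warmed to 175 K at 1.9 GPa, decompressed at 140 K to 0.15 GPa, and quenched to 77 K.

Next record the most important measurement, the first heating scan, at ambient pressure and 30 K/min. Expect a glass transition near 120 K before the exotherm in water and the 3 mol % glass. Expect the lower transition in the 7 mol % sample too, because the frozen, pressure-amorphized and annealed material retains it to about 10 mol %. A single large heat-capacity step, expected at 5.8 mol %, favors relaxation provided the control shows the lower transition.

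End the scan just past the exotherm to prevent crystallization. Anneal for 30 minutes at 128 K, cool and reheat. Water and the dilute hyperquenched glass now have a feeble transition at about 128–136 K. Both saltier samples have a large one near 140 K, which is why the rescan alone cannot diagnose relaxation.

Finally, warm fresh dense portions in the diffractometer. Water passes briefly through two coexisting halos, whereas the hyperquenched 5.8 mol % halo slides continuously. Broad halos that overlap can also appear to slide, so require the calorimetry to agree.

Classify samples with distinct dense and expanded glass transitions as polyamorphic. Classify those with no lower transition and a sliding halo as probably relaxing, and do not name their product low-density amorphous ice.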